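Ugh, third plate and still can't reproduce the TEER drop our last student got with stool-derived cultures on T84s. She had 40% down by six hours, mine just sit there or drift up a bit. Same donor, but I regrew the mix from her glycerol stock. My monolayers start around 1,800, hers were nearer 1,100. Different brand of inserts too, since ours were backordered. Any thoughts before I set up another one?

My best bet is that the regrown mix is no longer the community she used. Freezing and regrowth shift the proportions, and you can easily lose the anaerobes or minority toxin producers behind a drop. Go back to the earliest stock or original stool, use a generous inoculum in prereduced medium, and match her growth time and dose without extra subculturing.

Next come the monolayers, since T84s at 1,800 may withstand a challenge that opens them at 1,100. Match her passage range and days since seeding, and check that both figures are blank-subtracted and corrected for area. The inserts could contribute too, so compare material, pore size and coating.

Make the next plate a small comparison. Test your current mix against a fresh preparation on both your usual monolayers and younger ones near 1,100, borrowing her brand of inserts if you can. Include uninoculated broth and a positive control of 2 to 5 mM EGTA on both sides, make sure the medium is free of antibiotics, and read at 0, 3, 6 and 24 hours.

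If only the fresh preparation works, it's the culture, and if only the younger monolayers respond, it's the cells. If only EGTA works, try any supernatant she saved or a fresh donation, and compare the mixes by 16S if her pellets or DNA survive.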